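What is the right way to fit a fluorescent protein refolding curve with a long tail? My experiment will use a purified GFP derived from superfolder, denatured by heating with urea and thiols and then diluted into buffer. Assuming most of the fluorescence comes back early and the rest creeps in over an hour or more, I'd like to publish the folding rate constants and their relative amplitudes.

Most people would add exponentials until the residuals look flat and call each one a folding phase. That describes the curve, but a good fit cannot tell you which process produced a term.

For a purified superfolder-derived GFP coming out of hot urea and thiols, around 10–20% of the recovery runs at the speed of chromophore maturation, the chemical process that makes it glow. Its green, yellow and cyan derivatives do this too, each at its own maturation rate. Counting that tail as folding puts the GFP's slowest folding rate about eightfold below the next phase.

The most useful addition is therefore a sample that measures maturation directly. Dithionite provides one by reducing the chromophore, which must then repeat oxidation, the slowest maturation step.

Make up 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol in pH 8.0 buffer. Use it for an ordinary sample with 50 µM protein and a reduced sample with 5 µM protein plus 5 mM dithionite. Give both 10 minutes at 95 °C. Prepare a new pair for any other variant, since maturation varies about tenfold among them.

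Start recovery with a 100-fold dilution into aerated buffer at 25 °C. Take readings 25 seconds apart for two hours, or beyond if there's no plateau. Run a buffer blank and undenatured protein alongside to correct background and bleaching.

Obtain the reduced sample's rate k and amplitude A from F = A[1 − exp(−kt)]. For the ordinary sample, try two and then three such terms with floating rates, and use the fewest that suffice.

Should its slowest rate differ from k, rule out aggregation and drift and publish your usual analysis. Should maturation be quick enough to blend with folding, which can occur around 0.1 min⁻¹, leave the blended phase unassigned. If a clearly separate tail matches k, publish it as probable maturation and tell readers whether the yield contains it. In a three-term fit, start your folding fractions from the faster pair alone, using A1/(A1 + A2) and A2/(A1 + A2).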